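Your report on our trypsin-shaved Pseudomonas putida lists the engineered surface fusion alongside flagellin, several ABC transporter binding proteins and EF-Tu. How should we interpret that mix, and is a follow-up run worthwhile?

That mix is consistent with surface display plus some leakage, so it doesn't yet prove that the fusion is exposed. Flagellin is expected outside, but the binding proteins are periplasmic and suggest outer membrane damage. EF-Tu is abundant enough to appear after slight lysis.

One follow-up is worthwhile if localisation matters to your conclusions:

1. Prepare three cultures, reducing induction and washing gently in PBS with 5 mM MgCl2.
2. Shave half of each for 10 to 15 minutes, and incubate the rest without trypsin.
3. Filter both supernatants at 0.22 µm, then digest them identically.

Exposure is supported if passenger peptides rise with shaving while periplasmic and ribosomal proteins stay flat. If everything rises together, or you only need a yes or no, antibody staining of intact cells is the cheaper, clearer test.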